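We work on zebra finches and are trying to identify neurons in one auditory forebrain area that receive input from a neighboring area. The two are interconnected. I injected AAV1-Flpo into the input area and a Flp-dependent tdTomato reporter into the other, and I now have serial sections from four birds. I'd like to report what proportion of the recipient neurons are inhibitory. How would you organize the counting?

Count by location before counting by cell type. Your red neurons could have acquired Flpo across synapses or through their own axons, and relative projection strength won't reveal which. For instance, rat pallidal injections of AAV1-Flpo (external segment, 7 × 10^12 vg/mL) seem to drive a Flp-dependent striatal reporter largely in recipients, against a massive reverse projection. That may not carry over to finches, and results already vary among labs, so test it.

In additional birds, inject the same site with either FluoroGold or an anterograde axon label. Look for a subdivision that has few terminals but plenty of FluoroGold somata, beside one rich in terminals. Make sure a constitutive reporter with your capsid labels both.

Within the reporter's reach, count equal areas and calculate rich/(rich + poor) for each bird. A tdTomato value close to FluoroGold's suggests backward transport. A pronounced shift toward the terminal distribution supports putative recipients, which you can then classify. Assuming comparable retrograde sampling and equal reporter performance, contamination is at most about (1 − tdTomato value)/(1 − FluoroGold value).

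Should the two reference maps coincide, location is uninformative, and you'll need optogenetic recordings.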